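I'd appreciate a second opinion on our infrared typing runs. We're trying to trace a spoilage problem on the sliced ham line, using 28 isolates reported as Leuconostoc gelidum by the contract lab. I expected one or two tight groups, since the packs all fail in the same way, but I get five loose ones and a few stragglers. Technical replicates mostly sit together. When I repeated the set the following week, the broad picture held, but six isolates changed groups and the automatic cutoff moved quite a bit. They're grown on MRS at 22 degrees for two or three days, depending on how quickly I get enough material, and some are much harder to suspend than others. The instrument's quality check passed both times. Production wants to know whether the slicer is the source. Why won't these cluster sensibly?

My best bet is inconsistent culture age, since infrared spectra reflect physiology as well as strain. Subculture twice, then harvest everything at 72 hours, using one MRS batch and the same atmosphere.

The stubborn suspensions suggest clumping or polysaccharide, giving uneven films. Vortex with beads, match turbidity and avoid lifting agar.

Several groups may also be real, because different strains spoil ham alike, and routine identification can confuse L. gelidum with L. gasicomitatum.

First, run the six movers and two stable isolates from three independent cultures. If repeats tighten, fix a cutoff that keeps them together and rerun everything. If not, sequence representative genomes.

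Tell production the source remains unproven. Compare isolates from slicer swabs and ham before and after slicing, confirming matches by sequencing. One slicer can harbour several strains.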